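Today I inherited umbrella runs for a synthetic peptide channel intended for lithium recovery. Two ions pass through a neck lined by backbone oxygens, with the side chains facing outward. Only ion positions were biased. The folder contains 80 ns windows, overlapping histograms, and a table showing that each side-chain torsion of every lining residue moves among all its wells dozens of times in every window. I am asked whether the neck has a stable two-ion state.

Backbone coordination makes me ask whether the ion positions are enough. They can fail when a lining residue's side chain couples to its backbone and changes rotamer only occasionally. Each window then carries a mixture set by its history, and a real basin can be lost. That would call for a restrained map per rotamer and torsional profiles at fixed occupancies.

The table settles the matter here. With dozens of passages among the wells in every window, those torsions are already being averaged at each ion position. Restraining them would only split up an average that I would have to reassemble.

I will therefore do the ordinary analysis. I will drop the initial equilibration from each window, pass all the windows and their bias parameters to two-dimensional WHAM, and estimate uncertainty by block bootstrapping. I will also compare maps from the first and second halves of production. If both show a basin with two ions in the neck, enclosed by barriers clearly above thermal energy and the uncertainty, I will report that state and its free energy relative to single occupancy.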